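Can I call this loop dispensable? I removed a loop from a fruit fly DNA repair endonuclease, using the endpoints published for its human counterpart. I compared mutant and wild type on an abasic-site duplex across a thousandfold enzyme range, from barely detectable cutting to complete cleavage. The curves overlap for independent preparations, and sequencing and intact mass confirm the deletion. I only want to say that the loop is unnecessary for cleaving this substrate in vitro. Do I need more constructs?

Deletion data reflect the loss of everything between the endpoints, including the flexible body and any ordered hinge residues. When activity falls, that creates ambiguity, because one missing substrate contact at the boundary can account for the whole defect. An interior deletion, a single-residue add-back and an alanine mutant are then needed to assign the cause.

Your curves overlap, so there is no defect to assign and nothing for an add-back to rescue. Your reading is right, and you need no further constructs. The titration includes partial cleavage, which also rules out a match caused merely by both reactions reaching completion.

Finish the analysis as usual. Plot fraction cleaved against enzyme concentration, estimate the concentration giving half cleavage for each preparation, and report the mutant-to-wild-type ratio with its uncertainty. Give the exact endpoints, substrate, buffer and incubation time.

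You can then state that the loop is dispensable for cleavage of this duplex under those conditions. Its role on other substrates or in living flies remains a separate question.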